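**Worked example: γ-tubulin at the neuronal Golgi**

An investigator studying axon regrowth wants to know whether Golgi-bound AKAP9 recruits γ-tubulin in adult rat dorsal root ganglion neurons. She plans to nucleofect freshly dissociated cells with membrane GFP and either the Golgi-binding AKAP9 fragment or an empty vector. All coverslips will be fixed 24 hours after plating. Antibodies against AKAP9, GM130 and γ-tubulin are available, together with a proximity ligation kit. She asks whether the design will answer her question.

Use the fragment as planned, and fix treated and control coverslips together at 24 hours. Matching the times matters because γ-tubulin recruitment to the Golgi is transient, so a difference in culture age could pass for an effect of treatment.

The fragment becomes a liability when neurons must be followed for days. It then reduces viability enough to confound measurements of axon initiation, and a fluorescently marked CRISPR knockout is used in its place. Here the experiment ends at 24 hours, within the period in which the fragment is usable. Knockout would actually be the weaker choice, since depletion cannot be assumed that early and would not be confined to the Golgi.

The work proceeds as follows.

1. Nucleofect approximately one million cells per reaction, which is about the yield of one rat. Add 0.5–1 µg of each plasmid, keeping the total at or below 2 µg.
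2. Plate the cells and replace the medium after two hours.
3. Fix both groups at 24 hours, when the Golgi has largely recompacted.
4. Stain one set of coverslips for AKAP9 and GM130 to confirm that endogenous AKAP9 has left the Golgi. Choose an antibody that recognises a region outside the fragment.
5. Perform GM130/γ-tubulin proximity ligation on a second set, including a control with one primary antibody omitted.
6. Image intact GFP-positive neurons with identical settings, noting cell condition in both groups as in any transfection.
7. Count puncta per neuron without knowing the treatment, and summarise the counts by animal.

Fewer puncta in fragment-expressing neurons, together with confirmed displacement, would support the conclusion that Golgi-bound AKAP9 recruits γ-tubulin. The design answers the question she asked and needs no change of tool.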